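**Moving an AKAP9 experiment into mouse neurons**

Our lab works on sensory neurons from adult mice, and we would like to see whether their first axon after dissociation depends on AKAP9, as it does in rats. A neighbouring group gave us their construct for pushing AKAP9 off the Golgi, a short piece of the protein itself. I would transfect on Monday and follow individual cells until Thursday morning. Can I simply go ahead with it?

**Best answer**

I would film CRISPR knockout cells instead. In adult rat neurons, that fragment suits readouts at 24–36 hours but compromises later survival, so dying cells masquerade as cells that cannot initiate. Nucleofect BFP-marked Cas9 with a mouse AKAP9 guide and membrane GFP before plating, alongside a non-targeting control. In rats, this lowers the protein by 48 hours and blocks initiation through 64. Mouse timing may differ, so stain for AKAP9 at 48 hours and compare survival between groups. Then score initiation among living neurons that started without axons.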